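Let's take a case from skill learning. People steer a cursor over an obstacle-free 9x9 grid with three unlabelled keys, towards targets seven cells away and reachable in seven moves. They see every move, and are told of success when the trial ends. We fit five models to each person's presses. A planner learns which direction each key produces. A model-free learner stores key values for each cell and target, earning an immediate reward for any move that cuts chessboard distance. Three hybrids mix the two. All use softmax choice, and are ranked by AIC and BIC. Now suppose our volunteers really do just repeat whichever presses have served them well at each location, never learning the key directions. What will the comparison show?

My first question is whether the fitted model-free learner resembles these volunteers closely enough. It rewards immediate progress, whereas a standard temporal-difference learner would propagate final success backwards. Could that simplification hand victory to the planner? It would have to misvalue many of the presses people repeat. But with a target seven cells away and reachable in seven moves, every step of a shortest route cuts chessboard distance. People also see each move, so immediate progress is a sensible stand-in for what served them well. Some distance-cutting moves may lead to detours, but I expect those to cost only a little fit.

Next I wonder whether the planner could mimic them, since both models predict a well-practised route. They differ, though, on early trials and in unfamiliar cells. After a few presses the planner knows the directions and should choose well everywhere, while these volunteers must guess afresh at each new cell and target. The planner can absorb those errors only through noisier choice, which spoils its fit on practised cells.

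So I expect the model-free learner to beat the planner and rank best for most people. Hybrids may match its likelihood by putting little weight on planning, but they pay for extra parameters. They may occasionally edge ahead on AIC, and less often on BIC.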